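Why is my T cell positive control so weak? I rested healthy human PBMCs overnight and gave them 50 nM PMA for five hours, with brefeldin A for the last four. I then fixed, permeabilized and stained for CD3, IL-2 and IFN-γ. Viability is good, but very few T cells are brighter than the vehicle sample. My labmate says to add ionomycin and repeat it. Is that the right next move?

You are staining for cytokines, and strong production of those normally needs a calcium signal as well as protein kinase C activation. Your labmate is right.

Blaming missing ionomycin would be a mistake if you were measuring IκBα loss or p65 phosphorylation at 30 minutes. There, 50 nM PMA is sufficient for nearly every T cell, and a large unresponsive subset points first to reagent or handling trouble. Your IL-2 and IFN-γ readout also depends on calcium-driven NFAT activity, so a weak result with PMA alone is expected. Go ahead with the standard combination.

1. Resuspend the rested PBMCs at about one million per mL in warm complete medium.
2. Set up one tube with your current 50 nM PMA plus 1 µM ionomycin, and another with matching solvent. Keep a PMA-only tube if you want to confirm the explanation directly.
3. Incubate for five hours at 37°C in the CO2 incubator. Add brefeldin A to every tube after the first hour, at the supplier's recommended concentration, to retain the cytokines.
4. Wash the cells and apply a fixable viability dye, since strong stimulation kills some cells and dead cells bind antibodies nonspecifically.
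5. Stain for CD3, then fix and permeabilize with your intracellular cytokine kit. Take care if you add CD4 later, because PMA lowers its surface expression.
6. Stain for IL-2 and IFN-γ in permeabilization buffer, then wash and acquire.
7. Gate on live, single CD3-positive cells, and set the cytokine boundaries using the solvent tube.

You should see clear positive populations, with proportions that vary by donor. Some cells will remain negative even in a good run, as naive T cells make little IFN-γ. If the combination is still weak, check both stimulant stocks, the brefeldin A and the permeabilization step.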